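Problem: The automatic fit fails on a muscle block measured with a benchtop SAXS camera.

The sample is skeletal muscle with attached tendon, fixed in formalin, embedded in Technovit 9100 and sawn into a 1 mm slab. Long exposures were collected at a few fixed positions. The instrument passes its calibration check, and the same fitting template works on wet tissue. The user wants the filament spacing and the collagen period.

Likely cause: The template assumes native peak positions. After this embedding, collagen's meridional peaks can vanish, while the myofibril (1,0) and (1,1) peaks persist, broadened, at about 1.4 times their native q. Collagen's toughness is no guide to survival. Neither is ethanol treatment alone, which removes the muscle peaks and leaves some collagen orders.

Remedy:

1. Divide your wet-tissue muscle positions by 0.7, giving starts near 0.25 and 0.43 nm⁻¹.
2. Sum the sectors perpendicular to the fibres, and fit two Gaussians plus background with loose position and width bounds.
3. Confirm a position ratio near √3. Report d = 2π/q as a processed spacing, roughly 30% below native.
4. Sum the tendon's meridional profiles and look at q = 2πn/D, where n is the order and D is 64–67 nm. If no peaks appear, disable the collagen fit. The collagen itself may still be there, but measuring its period will require another preparation, preferably formalin alone.

Evidence for this behaviour is limited. To locate a loss in your own protocol, measure unprocessed tissue and a piece withdrawn just before embedding.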